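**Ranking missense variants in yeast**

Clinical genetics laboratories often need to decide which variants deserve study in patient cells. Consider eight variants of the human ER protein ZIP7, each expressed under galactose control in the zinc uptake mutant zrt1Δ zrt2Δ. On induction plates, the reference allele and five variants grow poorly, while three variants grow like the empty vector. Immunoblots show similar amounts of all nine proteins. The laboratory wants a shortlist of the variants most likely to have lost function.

The shortlist depends on why the reference allele inhibits growth. Equating good growth with good function could reverse the ranking, while dismissing the inhibition as expression toxicity could waste a useful assay. An ER ZIP releases zinc into the cytosol, apparently sometimes enough to harm even a host with poor uptake. Until this is tested, the phenotype is unresolved.

Begin by spotting all strains, including the vector control, on galactose with and without 20 µM TPEN. Unlike EDTA, which acts mainly outside cells, TPEN reaches intracellular zinc. Reduce the dose if the control falters. **The decisive observation is better growth of the reference strain itself**, because strains also converge when the control is inhibited. Taking zinc from zinc-poor cells should not cure a protein burden, so rescue implicates cytosolic excess.

If resources permit, include 3 mM ZnCl₂, as weaker supplements may miss sensitivity. Further inhibition is only supporting evidence, since sick cells often tolerate a second stress badly. It does not demonstrate surface localization. Rescue by zinc would favor ER depletion, and no response to either additive leaves no basis for ranking transport.

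Next, compare both zinc pools with the vector control after induction. Transport should lower ZRT1 promoter-luciferase, which responds inversely to cytosolic zinc. It should also lower alkaline phosphatase activity, a proxy for secretory zinc, read by p-nitrophenyl phosphate hydrolysis at 405 nm with equal lysate protein. Depletion may be present without causing the slow growth.

If TPEN rescues the reference strain, its defect is consistent with zinc transport into the cytosol. Shortlist the three well-growing variants, especially if both their assay readings resemble the vector's.

This interpretation derives from a single transporter and indirect measurements. Check it with a known transport-dead allele, and add zinc back to the TPEN plates, because the chelator also binds other metals.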